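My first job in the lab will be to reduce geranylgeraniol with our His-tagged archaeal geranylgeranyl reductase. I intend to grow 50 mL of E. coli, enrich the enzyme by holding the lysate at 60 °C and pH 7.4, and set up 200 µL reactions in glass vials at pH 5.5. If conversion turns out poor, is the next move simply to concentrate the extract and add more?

Adding more assumes that what you add stays in solution, and your protein crosses into a different pH on its way to work. Heat survival is no assurance about that crossing. A preparation may carry hidden damage, or contaminants that aggregate with it in acid, and look perfectly clear until then.

In your vials, extra extract might just make extra sediment. You would use up the batch and come away thinking that the enzyme is sluggish.

Although the evidence is slight and the cause unproven, heating is a poor way to prepare this reductase, because much of the recovered protein can precipitate at pH 5.5. Affinity-purified enzyme withstands the shift. Make a fresh lysate using 1 mg/mL lysozyme and 0.1 mM PMSF in 0.1 M Tris pH 8.0, for an hour at 37 °C. Clarify it and go straight onto cobalt resin. After a neutral wash, elute in a small volume at pH 7.4. Let the enzyme meet acid only in the vial, at 30 µM in 100 mM succinate pH 5.5.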